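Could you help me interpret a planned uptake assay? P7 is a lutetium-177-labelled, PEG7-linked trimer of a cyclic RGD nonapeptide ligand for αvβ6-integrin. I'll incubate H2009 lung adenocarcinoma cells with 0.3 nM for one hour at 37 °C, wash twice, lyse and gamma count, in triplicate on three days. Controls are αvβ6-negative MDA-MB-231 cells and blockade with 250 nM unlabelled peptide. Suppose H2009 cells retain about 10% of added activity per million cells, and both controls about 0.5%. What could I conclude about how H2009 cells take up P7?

I first wonder whether the counts could reflect sticking to plastic, leftover medium or free lutetium. Any of these would have to supply much of the 10% to change the reading, yet unlabelled peptide should not displace them. Blockade leaves only 0.5%, so together they account for at most about a twentieth of the signal.

Could another RGD-binding integrin be responsible? Self-blockade shows saturability without naming the receptor, and the two cell lines differ in more than αvβ6. However, MDA-MB-231 cells carry other RGD-binding integrins and still retain only the blocked level. Given a ligand designed for αvβ6, a different receptor is an unlikely explanation. The amount is also reasonable: assuming 1 mL of medium, 10% is about 30 fmol per million cells, or roughly 18,000 molecules per cell.

I also need to consider what lysis measures. It pools surface-bound and internalised peptide, and a tightly bound trimer will survive two washes. Some internalisation is likely over an hour at 37 °C, but these counts cannot give its share. That limits claims about location without weakening the evidence for specificity.

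I would conclude that H2009 uptake of P7 is saturable and αvβ6-mediated, with about 95% of the cell-associated activity being specific, or about 9.5% of added activity per million cells. I would report it as total cell-associated activity, covering binding plus any internalisation. If you also want the internalised fraction, add an acid strip, using cells labelled at 4 °C to confirm that it removes surface-bound trimer.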